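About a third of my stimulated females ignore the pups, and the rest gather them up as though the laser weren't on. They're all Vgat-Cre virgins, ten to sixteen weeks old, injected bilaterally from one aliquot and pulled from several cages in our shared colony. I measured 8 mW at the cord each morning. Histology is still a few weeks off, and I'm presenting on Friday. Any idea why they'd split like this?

My best bet is that they differed before the laser came on. Naive virgins often ignore pups, while those that have lived with a litter, as easily happens in a shared colony, retrieve readily and may be harder to disrupt. Next comes variation in expression or fibre placement, which one aliquot doesn't prevent. Less likely is light loss at the implants, which your cord reading would miss.

Before Friday, sort the results by cage, pup exposure (including any laser-off tests) and surgery date. Then give each female ten-minute trials with the laser on, off, then on again, tethered throughout, with three pups aged one to four days. Females that ignore pups in both conditions tell you little about stimulation. If they ignore them only under light, the effect is probably real, and targeting or experience could explain why the others resist. Check the videos for freezing or running, and clean the ferrules and replace loose sleeves first.

For the next cohort, use pup-naive females with known housing histories, and balance cages across opsin and fluorophore groups. Run both groups on, off, on from their first pup encounter, since even one unstimulated baseline may teach retrieval that stimulation can't override. That's uncertain for your cells, so pilot a laser-off start too if numbers allow.

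On Friday, show every animal's latency, coloured by cage, and call the split preliminary with histology pending. Later, have placements scored blind and measure transmission through the recovered implants.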